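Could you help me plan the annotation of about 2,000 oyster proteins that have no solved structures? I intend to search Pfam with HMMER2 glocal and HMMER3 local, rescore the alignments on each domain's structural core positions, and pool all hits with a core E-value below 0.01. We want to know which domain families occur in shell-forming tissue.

Test that cutoff before pooling. With SCOP queries, HMMER3 needs a core cutoff roughly 100 to 1,000 times stricter to pass the same fraction of wrong hits, though this isn't established for proteins without structures.

Search and rescore a few hundred proteins of known superfamily, as similar to yours as possible. Count each program's wrong-superfamily hits at several cutoffs, checking the strongest for true relatives. If verified errors at 0.01 are similar and acceptably few, keep it. Otherwise, give each program its own cutoff that meets one limit on wrong hits per query.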